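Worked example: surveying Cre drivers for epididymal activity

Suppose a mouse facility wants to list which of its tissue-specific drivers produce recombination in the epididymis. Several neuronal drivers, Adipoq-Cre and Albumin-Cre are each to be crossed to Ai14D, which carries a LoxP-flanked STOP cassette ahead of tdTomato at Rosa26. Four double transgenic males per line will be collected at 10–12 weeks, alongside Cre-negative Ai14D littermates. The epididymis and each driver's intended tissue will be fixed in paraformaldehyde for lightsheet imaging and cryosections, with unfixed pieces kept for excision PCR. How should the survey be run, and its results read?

Ai14D does recombine readily, so brief or weak Cre activity can leave a permanent label. It still needs Cre, however, and your littermates reveal any leak. That sensitivity suits a survey and only limits extrapolation to less accessible floxed alleles.

Among the handling steps, paraformaldehyde adds autofluorescence and solvent clearing can quench tdTomato. Neither should mislead you with overnight fixation, aqueous clearing and identically processed controls, since the label is bright. Dissection matters more for PCR, because attached fat will legitimately be recombined in Adipoq-Cre males and the lumen contains sperm. Trim the fat, use clean tools between tissues and let sections identify the cells responsible.

Run the survey as planned, passing Cre through the mother where practical and checking an unrelated tissue for body-wide excision. Image caput, corpus and cauda at matched settings, with the intended tissue as the positive control. List a driver as positive when epididymal cells fluoresce above littermate levels and PCR confirms excision, recording epithelium, interstitium and sperm separately and discounting axons and attached fat. A positive means that Cre acted in those cells or their precursors at some point, and users should check their own floxed allele.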